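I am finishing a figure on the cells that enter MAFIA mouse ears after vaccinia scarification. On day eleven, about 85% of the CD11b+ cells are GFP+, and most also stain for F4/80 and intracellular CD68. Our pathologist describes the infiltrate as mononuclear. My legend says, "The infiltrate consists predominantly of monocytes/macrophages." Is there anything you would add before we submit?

Csf1r-GFP, F4/80, CD68 and mononuclear morphology can all occur together on Ly6G+ cells that are unlikely to come from monocytes. In this kind of infection, they can rise from about day five and dominate after day seven, so your legend may misname the largest population.

1. Repeat the stain with Ly6C and Ly6G on days three, seven and eleven. Use 1A8, since Gr-1 cannot distinguish them.
2. Take CD11b+ singlets and exclude CD19, CD90 and NK1.1.
3. Separate Ly6C+Ly6G+ from Ly6C+Ly6G− cells before judging your existing markers against fluorescence-minus-one controls.
4. Subtract the Ly6G+ percentage from 100. If it were 60%, monocytes/macrophages could make up no more than 40%.
5. Ideally, test both subsets in separate CX3CR1-GFP mice, where monocytes should be positive.

Keep your legend only if most cells are also Ly6G−. They may be, as the pattern has not been mapped widely across models. Without that stain, write "CD11b+ myeloid cells with mononuclear morphology that express the Csf1r reporter, F4/80 and CD68."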